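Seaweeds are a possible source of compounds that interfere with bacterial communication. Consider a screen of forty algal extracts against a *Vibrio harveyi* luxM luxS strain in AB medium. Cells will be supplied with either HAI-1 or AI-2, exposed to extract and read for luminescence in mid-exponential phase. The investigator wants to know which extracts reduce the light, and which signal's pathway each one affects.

An inhibitor screen needs light to inhibit, and the HAI-1 arm of this design may supply almost none. Under these conditions, a luxM luxS strain is known to give about one part of light with HAI-1 for every thousand with equimolar AI-2. The same HAI-1 roughly doubles the response to a small AI-2 dose. Not every laboratory finds this pattern, so the screen should begin with a pilot plate.

First, dilute three independent overnight cultures 1:100 in AB. Give separate wells vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both, with the extract solvent at its final concentration. Measure light per OD600 in mid-exponential phase, and retain that dilution and timing throughout.

Second, choose the format. If HAI-1 alone gives ample light, the original design will serve. If it has no effect alone or in the mixture, test the stock on an HAI-1 reporter. If it is dim alone but enhances AI-2, use that enhancement as the readout, with 0.1 µM D-HAI-1 and 0.1–0.25 µM AI-2. Extra HAI-1 will not enlarge the boost.

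Third, in the enhancement format, test every extract with AI-2 alone and with both signals, alongside solvent controls. Subtract the AI-2 value from the mixture value to obtain the HAI-1 increment. Dividing the increment with extract by the increment with solvent gives the fraction remaining. A twofold window is narrow, so replicate the wells.

Fourth, examine growth and test hits on a strain that glows without added signals. Toxic extracts, pigments and luciferase inhibitors can all lower readings without affecting communication.

Finally, sort the surviving hits. Extracts that dim the AI-2 wells may act on AI-2 sensing or on the shared downstream pathway. Take forward those that remove the increment while sparing the AI-2 response as candidate inhibitors of HAI-1 signalling.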